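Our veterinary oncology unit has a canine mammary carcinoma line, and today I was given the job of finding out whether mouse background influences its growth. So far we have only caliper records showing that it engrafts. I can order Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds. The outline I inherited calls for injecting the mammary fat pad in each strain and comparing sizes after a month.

If those curves overlapped, I could not conclude that background is unimportant. With human MDA-MB-231 cells, strain differences can show under the skin and be undetectable in the fat pad. Moving everything to the flank would not solve this, since the effect of losing host integrin α11 can show only in the fat pad. That evidence is thin and comes from one line, so I need to cross strain with site for our canine cells.

1. I will pilot both sites to settle timing and estimate the variance, then choose group sizes with the interaction in mind.
2. Within each strain, I will randomize age-matched females to subcutaneous flank or fourth fat pad implantation.
3. Both sites will get the same preparation, starting at 2.5 million cells in 100 µL of phosphate-buffered saline. I will leave out Matrigel unless engraftment needs it, because added matrix might mask stromal differences.
4. I will measure for four weeks, using length × width²/2, and compare sites near day 21 unless the pilot suggests otherwise. Ulceration and necrosis become a concern above roughly 500 mm³.
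5. I will model log volume on strain, site, time and their interactions, with a random effect for mouse. I will test strain by site directly and give strain ratios with confidence intervals for each site.
6. My check that the assay can reveal a host effect will be NOD against C57BL/6 in the flank. I expect NOD tumors to be larger, although a canine line may behave differently.

If the strains match at one site, however tight the intervals, I will write only that they are interchangeable for tumor size at that site, dose and time. Any broader statement has to wait until I have looked at the other site.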